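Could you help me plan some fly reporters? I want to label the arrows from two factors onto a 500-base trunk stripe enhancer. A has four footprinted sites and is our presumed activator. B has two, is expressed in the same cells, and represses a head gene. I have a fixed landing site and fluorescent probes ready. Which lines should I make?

You'll be inferring function from removals among parts that may restrain each other, so each result will include the reaction of whatever is left. Talin, for instance, can capture more of a partner after losing a binding domain, possibly because other sites open up.

In your case, losing A sites could unleash B. You'd see a blank embryo and credit A with activation, while the B mutant might look normal or slightly faint, concealing a repressor.

Make four lines: wild type, A mutant, B mutant and the double, avoiding overlapping sites. Stain them together and normalise to a co-stained reference, never to each embryo's maximum. If only the A mutant loses the stripe and the double restores it, the A sites counter repression through the B sites. Leave both arrows unlabelled until you've seen the double.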